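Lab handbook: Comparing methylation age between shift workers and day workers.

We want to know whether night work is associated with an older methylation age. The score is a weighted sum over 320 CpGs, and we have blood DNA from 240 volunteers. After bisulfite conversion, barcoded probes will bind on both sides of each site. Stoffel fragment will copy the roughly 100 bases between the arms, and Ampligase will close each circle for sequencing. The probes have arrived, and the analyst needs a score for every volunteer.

Most people would supply generous dNTPs and process everyone. However, more dNTP can yield fewer inserts, leaving the score without its inputs.

1. Hybridize 100 ng of spare DNA with 25 pM of each probe. Much less DNA ruins coverage.
2. Start with 5–50 nM dNTPs for 16 hours at 50 °C. Polymerase Km misleads here because correct circles compete with empty and chimeric products.
3. Pilot all probes at 5, 50 and 500 nM, each at 50 and 53 °C. Results are mixed between labs, so verify the optimum locally.
4. Sequence each library, because empty circles also raise its concentration. Among conditions with high insert fractions, choose the one bringing the most targets to 20 reads.
5. Collapse reads by molecular identifier and compare methylation with an independent assay, since PCR duplicates distort the estimates.
6. Check which score sites survive before processing the cohort. Only about half of an unbalanced panel may be usable. If the score requires all 320, consider multiplex amplicon sequencing.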